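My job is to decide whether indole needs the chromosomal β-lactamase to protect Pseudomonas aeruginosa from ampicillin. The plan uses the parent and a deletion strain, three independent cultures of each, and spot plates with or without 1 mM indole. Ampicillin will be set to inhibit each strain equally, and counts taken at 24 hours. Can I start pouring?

The mutant's greater ampicillin sensitivity would be anyone's first worry, but matching inhibition covers it. Still, the other treatment is identical for two unlike strains, and a shared setting shortchanges whichever works best further from it. I remember that some RNA polymerases look nearly useless in the standard enzyme's buffer simply because they prefer more acid.

My 1 mM is the parent's preference. If the deletion moves the protective range, I'll see nothing and wrongly call the enzyme required.

Such mutants can regain protection at other indole doses, so I need to titrate indole too. I'll pour 0, 0.1, 0.25, 0.5 and 1 mM, with and without each strain's ampicillin dose, and enclose the concentrations separately. If none protects, I'll add 0.05 and, if tolerated, 2 mM. I'll claim a requirement in that range only if the curve stays flat and complementation restores protection.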